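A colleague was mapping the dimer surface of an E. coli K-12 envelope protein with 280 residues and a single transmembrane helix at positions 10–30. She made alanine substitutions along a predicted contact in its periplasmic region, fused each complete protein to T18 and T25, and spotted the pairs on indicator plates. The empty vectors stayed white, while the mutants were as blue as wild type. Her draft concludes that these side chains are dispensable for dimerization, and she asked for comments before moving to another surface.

The conclusion is premature. Her controls show that the fusions come together, but they do not show that the assay would notice a weaker contact. Anchored proteins can give a full signal despite real periplasmic defects, possibly because the membrane concentrates them or because other envelope proteins hold them together.

She should retest the same substitutions with the anchor removed and the domain expressed in the cytoplasm. Here that means cloning roughly residues 29–280 without a signal peptide. Trimming further could discard an interface helix next to the membrane. Each tag belongs at the new N-terminus, and both members of a pair should carry the mutation.

This assumes that the transmembrane helix does not drive association and that folding needs no periplasmic disulfide or cofactor. Her first plate should therefore establish that the unmutated domain is strongly positive relative to empty vectors. If it gives no signal, she should go directly to crosslinking. Otherwise, she can grow mutant and wild-type spots together overnight at 30°C, using 40 µg/mL X-gal and 100 µM IPTG, and blot the negatives to exclude degradation.

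Her existing constructs remain useful for comparison and for testing membrane partners. Where only the shortened version shows a defect, however, the blue full-length spot is no reason to dismiss it.

Because experience with this strategy is narrow, she should verify representative positives and negatives in the intact protein. Starting from a cysteine-free version, she should place a single interface cysteine within about 8 Å of its partner, make a distant-site control, and check that the original phenotypes survive. Cells then receive 200 µM bismaleimidoethane for 15 minutes on ice, followed by quenching and comparison of dimer bands against wild type. Less dimer indicates dissociation or altered conformation.

Finally, she should measure activity separately, since a looser dimer may be either more or less active.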